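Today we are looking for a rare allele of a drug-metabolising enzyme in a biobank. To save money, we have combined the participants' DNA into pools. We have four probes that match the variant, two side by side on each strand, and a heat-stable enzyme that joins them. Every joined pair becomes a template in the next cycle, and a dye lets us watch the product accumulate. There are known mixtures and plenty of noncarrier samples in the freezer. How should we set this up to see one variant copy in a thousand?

Make the fluorescence read as brief as your machine can reliably manage. You read hot so that unjoined probes melt while the product stays paired, and you might assume that nothing happens five or ten degrees above the probes' predicted Tms. But the ligase is still working, and it probably catches probes as they touch wild-type DNA or one another. Those mistakes amplify and bury your rare allele. Linger ten seconds longer and your limits can be about three times worse. Try 15 to 30 seconds, depending on the instrument.

Design for the same danger. Give each strand one short probe, melting at 65 to 67 degrees Celsius, and one melting at 69 to 70. The product should melt at least ten degrees higher.

Now prepare the samples. Run PCR to plateau so that inputs are equal, add exonuclease I and phosphatase, inactivate them with heat, and dilute 100- to 400-fold. Set up the ligations on ice, and begin with about six seconds of ligation at 54 degrees.

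Next, take a melt curve and find the hottest read that leaves the product double-stranded. Try a degree either side, since one degree can noticeably change your scatter.

At every setting, run your standards and roughly 25 noncarriers. Fit Ct = a + b × log10(frequency). Call the noncarriers' mean Ct m and their standard deviation s. Your limit is 10^((m − k × s − a)/b), with k equal to three for detection and ten for quantification. Keep whichever setting gives the lowest values.

Finally, test known genomic mixtures. Estimated against true log frequency should have a slope near one and an intercept near zero. Whenever you alter timing, measure both limits again, because a beautiful standard curve will not warn you. Do all this before trying another ligase or gap filling. The evidence here is slim and the mechanism unproven, so let your own noncarriers show you how large the effect is.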